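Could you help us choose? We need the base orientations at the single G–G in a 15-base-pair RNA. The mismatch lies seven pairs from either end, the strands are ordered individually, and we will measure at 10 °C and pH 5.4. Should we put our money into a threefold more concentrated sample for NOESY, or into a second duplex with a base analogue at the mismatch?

End fraying would be the customary worry, but seven pairs on each side put it well out of reach.

Buying sensitivity assumes that a small peak, once measured well, means a large distance. Wherever a group jumps between environments slowly enough to broaden its lines, its peaks are selectively diminished. More material raises those peaks and their references together, leaving the distortion intact.

Your guanines may be jumping between syn–anti and anti–syn. A concentrated sample could thus give beautifully clear, weak H1′–H8 peaks and persuade you that both are anti.

Choose the second duplex, with N1-methylguanosine replacing one mismatched guanine. Work from an exchanging Hoogsteen model, under which weak NOEs and two upfield iminos, one bonded and one exposed, are unsurprising. The methyl should pin its own base in syn. Collect an aromatic carbon–proton spectrum and see whether that C8 sits roughly 4 ppm downfield of its anti counterparts. Then compare iminos with the parent. The syn signal should be missing and the others almost unchanged, whereas shifts throughout the helix would mean the analogue may not represent your RNA.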